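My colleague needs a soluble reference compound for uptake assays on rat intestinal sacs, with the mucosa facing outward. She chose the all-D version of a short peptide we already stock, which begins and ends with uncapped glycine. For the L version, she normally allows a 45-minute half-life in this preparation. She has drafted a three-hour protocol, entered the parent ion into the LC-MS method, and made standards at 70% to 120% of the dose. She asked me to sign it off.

I would revise this before using any tissue, because the reference may mostly disappear during the assay. Switching to D-amino acids leaves achiral glycine unchanged, and the brush border can go on clipping it from the ends.

Budget for a half-life only about twofold longer, here 90 minutes. The surviving fraction is then 2^(−180/90), or a quarter. A twofold error either way gives about 6% to 50%, all beneath her lowest standard. Normalizing to a shrinking reference would also inflate the other compounds' values.

She should extend the standards down to 1% and add ions for glycine loss from the amino end, the carboxyl end and both. The most abundant product need not match the L version's.

Experience differs among labs and the multiplier is poorly established, so she should try one sac, sampled every 30 minutes. A linear fit of ln(concentration) against time gives the half-life as −0.693/slope, and growing fragment peaks would confirm digestion. If so, a capped analogue or one with two D termini is worth testing instead.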